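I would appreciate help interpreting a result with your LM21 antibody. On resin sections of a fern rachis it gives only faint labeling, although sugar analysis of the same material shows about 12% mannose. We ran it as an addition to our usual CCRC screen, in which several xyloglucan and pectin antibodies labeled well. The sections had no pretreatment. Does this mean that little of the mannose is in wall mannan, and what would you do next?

No, faint labeling of untreated sections does not show that mannan is scarce. Many ferns have mannan-rich walls, and 12% mannose makes a substantial amount plausible. I would consider four explanations, in this order.

- The epitope may be masked. Pectic homogalacturonan can hide mannan from LM21, and acetylation can also reduce binding. Treat sections with 0.1 M sodium carbonate for 2 hours, then pectate lyase at about 10 µg/ml in 50 mM CAPS with 2 mM calcium chloride, pH 10, for 2 hours.
- The secondary may be wrong. LM21 is a rat IgM, whereas CCRC antibodies are mouse, so your usual anti-mouse would give little signal. Check this first, and use an anti-rat that recognises IgM.
- The buffer may be too salty. CCRC protocols often use 500 mM NaCl, which can weaken LM antibody binding, though LM21 itself may tolerate it. If yours does, use 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl for LM21's washes and secondary dilution. Ordinary PBS or TBS needs no change.
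- The antibody may be too dilute or have deteriorated. Try 1:5 to 1:10 overnight at 4 °C, alongside a known positive such as pine wood.

In one run with anti-rat, compare untreated, carbonate-only and carbonate plus lyase sections, including a no-primary control. If you lower the salt, keep an untreated slide at 500 mM to see whether it mattered. Improvement after pretreatment indicates masking, while a faint positive control points to the reagents. Loss of signal after mannanase digestion would confirm specificity.

If labeling stays weak, try 0.1 M KOH for an hour, using adhesive slides because alkali lifts sections. Linkage analysis of alcohol-insoluble residue would then settle it, since abundant 4-linked mannose indicates mannan regardless of antibody access.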